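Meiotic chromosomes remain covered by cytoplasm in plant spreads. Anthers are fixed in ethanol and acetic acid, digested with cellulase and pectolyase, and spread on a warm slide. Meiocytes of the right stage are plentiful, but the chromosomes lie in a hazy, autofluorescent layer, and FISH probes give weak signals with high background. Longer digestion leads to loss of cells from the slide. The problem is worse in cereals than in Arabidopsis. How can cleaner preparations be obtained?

The haze is most likely residual cytoplasmic protein, so I would strengthen the acetic acid clearing and add a pepsin step. Cellulase and pectolyase act on walls, which is why longer digestion loses cells without removing the haze. Cereal meiocytes are larger, with more cytoplasm and thick callose, and need more clearing than Arabidopsis.

Fix in fresh 3:1 ethanol and acetic acid for at least a day, changing it until the tissue is white. Return to your shorter digestion, then squeeze the meiocytes out of two or three anthers and discard the walls. Macerate in a tiny drop without letting it dry, add about 20 µl of 60% acetic acid and stir gently at 45°C for one to two minutes, replenishing as needed. Ring the drop with ice-cold fixative, flood the slide, drain and air dry. If cells remain enclosed in callose, which aniline blue will show, add 0.3 to 1% cytohelicase to the enzyme mix.

Before FISH, treat with RNase A at 100 µg/ml for an hour at 37°C, then pepsin at about 10 to 50 µg/ml in 10 mM HCl at 37°C. Try 2, 5 and 10 minutes on sister slides, since pepsin batches vary and overdigested chromosomes look ghostly. Rinse, postfix in 1 to 4% formaldehyde for 10 minutes and dehydrate through ethanol. Postfixing before the pepsin makes the cytoplasm harder to remove. Charged slides and overnight drying at 37°C help keep the cells attached.

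Screen by phase contrast before spending probe. Good chromosomes look dark and sharp with little surrounding grey. If a slide looks clean without probe but is hazy after hybridization, adjust probe concentration, blocking DNA and wash stringency.

For stubborn material, fix in 6:3:1 ethanol, chloroform and acetic acid, or squash in 45% acetic acid, freeze and flick off the coverslip. Red or far-red labels also help, because the remaining autofluorescence is usually strongest in the green channel.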